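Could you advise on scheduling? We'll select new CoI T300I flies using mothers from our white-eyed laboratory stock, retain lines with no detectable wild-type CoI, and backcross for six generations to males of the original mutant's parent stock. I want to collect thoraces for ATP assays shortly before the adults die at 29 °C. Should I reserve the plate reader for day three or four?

Rescue by leftover wild-type genomes would be most people's concern, but your screening of the lines covers that.

What troubles me is that the timetable assumes you have restored a whole genetic background, when part of it never passes through the parent you're using. If a mutation needs an otherwise harmless companion in that part, no amount of crossing will deliver it. Your males restore the nuclear genes, while the mitochondrial DNA remains that of the white-eyed mothers. On either day you would probably collect healthy flies, and conclude that the mutation spares ATP.

T300I is temperature-lethal with CoIII leucine 109. Standard white-eyed flies, like most stocks, carry proline there, which leaves survival and ATP essentially normal. Hold the booking and begin instead with females of the original parent stock, after checking that their mitochondrial coding sequence matches and is homoplasmic for leucine. Introduce the selection transgenes through males. Confirm both sites afterwards, run a small survival trial at 29 °C, and reserve the day before deaths begin.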